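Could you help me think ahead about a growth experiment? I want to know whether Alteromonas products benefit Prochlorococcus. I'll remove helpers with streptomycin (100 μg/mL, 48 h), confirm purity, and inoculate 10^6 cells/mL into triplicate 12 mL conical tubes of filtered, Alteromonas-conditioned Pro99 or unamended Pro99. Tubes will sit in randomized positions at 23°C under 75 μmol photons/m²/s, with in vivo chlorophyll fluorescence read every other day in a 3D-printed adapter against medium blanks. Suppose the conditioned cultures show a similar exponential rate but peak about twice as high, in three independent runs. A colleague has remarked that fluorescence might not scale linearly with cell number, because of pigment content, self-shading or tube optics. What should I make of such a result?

Your colleague's point is easiest to judge by following the signal from cell to detector. Cells make chlorophyll, excitation light reaches it, and some emitted light escapes the tube. Self-shading and reabsorption remove proportionally more signal from dense cultures, so they would shrink a true difference. The tube and adapter affect both treatments alike, provided you mix before reading so that nothing stays in the cone. Fluorescent material from Alteromonas is subtracted with the matching medium blank, and would not grow along with the culture anyway.

Pigment per cell is the more serious possibility, because it changes with light and nutrition. To erase your result, though, conditioned cells would need to fluoresce twice as brightly. With a common inoculum, an early change of that size should appear as a faster initial rise or an offset between the curves. A late change would have to mimic roughly one more doubling. Some acclimation is plausible, but in narrow tubes under equal light it is more likely to alter the exact ratio than to create the whole effect. If the curves overlap and the conditioned one simply climbs for longer, extra growth is much the simpler explanation.

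Further upstream, residual streptomycin and debris from killed helpers travel with the inoculum. They enter both treatments equally, and any leftover helper products would tend to narrow the gap. Filtration leaves the conditioning cells behind while passing dissolved compounds, enzymes and small vesicles.

I would take the result as good evidence that Alteromonas-conditioned medium raises Prochlorococcus peak yield under these conditions, with little effect on exponential rate. Report it as about twice the peak chlorophyll fluorescence, and add a flow cytometry count at the peak if you want to quote a ratio of cell numbers. Which change in the medium provides the benefit is the next question.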